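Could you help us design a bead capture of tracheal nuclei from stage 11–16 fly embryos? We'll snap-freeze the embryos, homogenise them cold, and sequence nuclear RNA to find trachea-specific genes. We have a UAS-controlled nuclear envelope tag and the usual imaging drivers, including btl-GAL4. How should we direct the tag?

Stress transcription during isolation is the usual worry, but freezing first and working cold takes care of that.

Think instead about making one label the sole ticket into your sample. Any other population expressing it gets in, and is mistaken for the target. Retinal researchers can overestimate nerve regrowth this way, because some migrating support cells share their neuronal marker.

Beads, like sorters, cannot see tubes. A direct breathless (btl) reporter labels trachea and midline, but also amnioserosa, lateral ectoderm and endoderm, making it a poor isolation label even with a midline control. Capture through btl-GAL4 is untested, but I suspect it would put those tissues' genes on your list.

Don't default to it. Cross several tracheal drivers to your tag, and image whole embryos at high gain across your stages. Pilot the narrowest, comparing captured with total nuclei by qPCR for trachea, each other tagged tissue and an untagged one. If an off-target marker is enriched as much as the tracheal marker, change drivers before sequencing.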